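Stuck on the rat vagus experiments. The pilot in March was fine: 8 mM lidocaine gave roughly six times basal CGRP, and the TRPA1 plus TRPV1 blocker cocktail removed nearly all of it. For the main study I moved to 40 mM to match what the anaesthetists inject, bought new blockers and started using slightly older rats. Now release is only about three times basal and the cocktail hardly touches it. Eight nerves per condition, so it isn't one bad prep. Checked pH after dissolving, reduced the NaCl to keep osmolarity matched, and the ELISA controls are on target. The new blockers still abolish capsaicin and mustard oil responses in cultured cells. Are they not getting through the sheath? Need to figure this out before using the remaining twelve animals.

My best bet is the move to 40 mM lidocaine, and I'd go back to 8 mM for the main study. The sheath is less likely, since the cocktail worked in your pilot, assuming the same compounds and dissection.

- In mouse sciatic nerve, release needs TRPA1 and TRPV1 at around 10 mM lidocaine. By 30 mM it is smaller and largely bypasses them, partly through calcium from intracellular stores, so even fully effective blockers would do little. Such concentrations can also damage membranes and inhibit TRPA1. The changeover may differ in rat vagus, but your smaller, blocker-resistant response fits. Returning to 8 mM should restore both the response and the block.
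- The new blockers could be underdosed in tissue, which often needs more than cultured cells. Match the pilot's concentrations and salt forms, check for precipitate, and keep them present for 20 to 30 minutes before and throughout stimulation.
- A slight age difference is unlikely to explain this, but would deserve attention if 8 mM now fails too.

Before using any animals, run 40 mM lidocaine buffer through the ELISA, alone and spiked with CGRP, as kit controls won't reveal interference. Compare absolute release with March too, because higher basal values would shrink the fold change.

Then use four rats, giving one nerve from each the cocktail and the other vehicle. Test two rats at 8 mM and two with a submaximal capsaicin concentration, around 0.3 to 1 µM. Give each nerve its agonist only once, because responses can desensitise, and finish with 60 mM KCl to check viability. This is enough to spot near-complete block.

- If both responses are blocked, penetration is fine and 40 mM is the explanation.
- If neither is, try desheathing or a higher blocker concentration.
- If only capsaicin is blocked, suspect delivery of the TRPA1 blocker and test it against mustard oil in the nerve.

If 8 mM works, I'd use four more rats to complete that comparison. Spend the last four there too, unless the injected concentration matters to your question. In that case, use them for 40 mM with and without extracellular calcium, measuring LDH as well. Calcium-independent release would point to stores or damage. Keep your existing data, since blocker-resistant release at an injected concentration could be a useful finding, although concentrations inside the nerve in vivo are considerably lower.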